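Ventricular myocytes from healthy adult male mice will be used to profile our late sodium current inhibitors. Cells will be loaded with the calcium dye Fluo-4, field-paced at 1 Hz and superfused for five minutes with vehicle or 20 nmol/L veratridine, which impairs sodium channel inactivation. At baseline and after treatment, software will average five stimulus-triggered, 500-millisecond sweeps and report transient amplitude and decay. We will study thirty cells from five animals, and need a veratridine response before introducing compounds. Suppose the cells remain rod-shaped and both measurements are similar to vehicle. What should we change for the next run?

At 1 Hz each cycle lasts a second, so a 500-millisecond sweep leaves half of it unrecorded. A mouse calcium transient is largely over within that window, and the missing half is diastole. Veratridine increases sodium entry, which reduces calcium extrusion through sodium-calcium exchange and can load the sarcoplasmic reticulum until it releases spontaneously. Treated cells could therefore have waves or extra transients between beats that vehicle cells lack, without our software seeing them.

Averaging compounds this, because an event occurring in one of five sweeps shrinks to a fifth of its size. Nor must the paced transient grow, since spontaneous release can shed the extra calcium. Similar amplitude and decay would thus be compatible with a real response. Rod shape excludes severe overload and hypercontracture, but says little about milder instability.

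The dose could also be too low. Veratridine is commonly used at micromolar concentrations, so 20 nmol/L may modify very few channels. That is a serious possibility, but raising the dose with the same readout could take us past a useful response and into toxicity before the averages move. Exposure time worries us less, because veratridine favours open channels and five minutes supplies 300 beats. Bleaching, dye loss and rundown should affect both groups similarly, and the baseline and timed vehicle measurements account for them. Adding animals would improve precision without recovering events that were never recorded.

For the next run, we should first change to continuous, unaveraged recording, taking about 30 seconds of pacing at baseline and after treatment, and counting waves and extra transients for each cell and animal. We should start again at 20 nmol/L, stepping towards the low micromolar range in the same session only if those traces remain quiet. We are sure the present sweeps risk missing a response, though much less sure that this low dose produces one. The inhibitors can come in at the lowest veratridine concentration that reproducibly separates treated cells from vehicle.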